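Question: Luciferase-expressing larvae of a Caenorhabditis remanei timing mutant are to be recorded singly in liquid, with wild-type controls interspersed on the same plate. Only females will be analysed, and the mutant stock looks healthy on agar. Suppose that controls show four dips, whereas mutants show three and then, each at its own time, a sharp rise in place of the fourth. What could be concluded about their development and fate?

Model answer: A reader fault is unlikely, because the interspersed controls behave normally.

The difficulty lies in reasoning backwards from a signal to an injury. Knowing that one injury produces a signal does not show that every such signal comes from that injury.

Vulval bursting raises luminescence, but concluding "three molts, then death by bursting" could undercount molts and misidentify the damaged tissue. The traces establish only three normal dips followed by an abnormal event.

In C. elegans, a rise replacing a dip can mark failed shedding of the pharyngeal cuticle, and the defect can be absent on agar. Its mechanism is unknown, so in C. remanei this is a hypothesis, which the healthy stock does not refute. To test it, stop the run after the rise and recover animals from their wells, matched to their traces, with any normal-trace mutants for comparison. Examine head and vulva by differential interference contrast. Extruded vulval tissue would indicate bursting, whereas old cuticle attached through the mouth plug would show a fourth, defective molt.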